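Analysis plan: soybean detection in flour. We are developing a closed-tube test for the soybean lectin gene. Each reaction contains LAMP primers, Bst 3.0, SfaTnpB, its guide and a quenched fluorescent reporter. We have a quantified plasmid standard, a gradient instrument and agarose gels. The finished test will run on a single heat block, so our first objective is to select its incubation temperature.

A 50–65 °C gradient is the natural first choice, but it is centred roughly 10 °C too high. Each activated nuclease cuts many reporters, so detection needs less amplicon than a gel can show, and preserving cleavage takes priority. Even SfaTnpB's stand-alone tolerance of 55 °C is only a ceiling.

We will scan complete reactions at 42–54 °C in two-degree steps, scoring fluorescence above no-template controls. After diluting primers and polymerase if they suppress cleavage, we will choose the temperature that consistently detects the fewest copies with negative controls. We expect 46–48 °C, although evidence across primer sets is thin.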